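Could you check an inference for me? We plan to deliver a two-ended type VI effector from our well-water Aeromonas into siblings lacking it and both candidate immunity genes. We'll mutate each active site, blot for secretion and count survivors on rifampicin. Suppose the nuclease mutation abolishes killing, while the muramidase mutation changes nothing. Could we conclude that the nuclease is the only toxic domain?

Only for those prey. All your comparisons share one recipient, and controls that vary the agent cannot reveal what the recipient is unable to report. Disabling an activity that it already tolerates will change nothing.

Aeromonas siblings can tolerate a working cell-wall domain even after immunity is deleted, though we don't know why or how commonly. Your mutants could thus agree perfectly while you overlook the muramidase and its immunity protein.

Repeat the mapping in E. coli, provided that periplasmic expression of the muramidase harms it. Use an attacker cleared of both the native copy of this effector and its other antibacterial effectors, which would otherwise hide the difference, and confirm that it still exports Hcp. Deliver each single-toxin truncation into prey carrying either candidate, both or neither. If the muramidase kills there and just one candidate prevents it, you have a second pair.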